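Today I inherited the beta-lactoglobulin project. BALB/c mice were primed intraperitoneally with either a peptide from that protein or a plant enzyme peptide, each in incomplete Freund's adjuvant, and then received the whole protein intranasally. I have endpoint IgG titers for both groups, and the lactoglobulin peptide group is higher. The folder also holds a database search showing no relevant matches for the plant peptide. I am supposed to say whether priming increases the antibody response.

A gap like this forms when one group rises, the other falls, or both happen together. The plant peptide is a treatment too, and an unrelated peptide can pull later titers down about threefold. The database search cannot exclude that, nor could a negative immune assay just after priming. Today I can say only that the groups differ.

What I need most is a group primed with adjuvant alone. I will run it concurrently with both peptide groups and give them all identical protein doses. A buffer group will show what the adjuvant does, and I will add a second unrelated peptide if cages allow.

For 80% power I need about 16s²/d² mice per group, where s is the standard deviation of log10 titers and d is the difference sought. Assuming 0.4 and 0.5, I round up to eleven, then allow extra for multiple comparisons.

I will call the mean log10 titers T for lactoglobulin peptide, C for plant peptide and A for adjuvant. Because T − C = (T − A) + (A − C), I can separate real gain from control loss. ANOVA with Tukey intervals will estimate each contrast, and 10^difference will give fold changes.

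I will claim enhancement only if T exceeds both A and C. If T sits near A with C below, I will report that the plant peptide suppressed the response. Wide intervals will mean I still don't know.

At the final time point, I will measure responses to the plant peptide itself and compare antigen-specific cytokines with the adjuvant-only mice. I will also assay antibodies to individual lactoglobulin peptides, since reactivity to the priming region can grow without changing the total titer.

Evidence for this suppression is slim, so I cannot assume it occurred or correct the old data by three. Mechanisms can wait until I know which group shifted.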